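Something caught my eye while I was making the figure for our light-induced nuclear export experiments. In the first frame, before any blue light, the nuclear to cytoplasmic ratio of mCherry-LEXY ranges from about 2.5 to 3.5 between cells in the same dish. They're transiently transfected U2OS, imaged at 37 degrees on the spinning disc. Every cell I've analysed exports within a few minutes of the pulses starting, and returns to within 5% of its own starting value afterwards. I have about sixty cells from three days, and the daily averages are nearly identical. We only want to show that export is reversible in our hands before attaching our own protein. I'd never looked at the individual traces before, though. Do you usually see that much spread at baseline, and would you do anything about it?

Yes, that much spread is normal for transiently transfected LEXY, and I wouldn't do anything about it. The resting ratio reflects the balance between nuclear import and a little export in the dark, which varies with each cell's expression level and transport capacity. Cell shape and where you draw the cytoplasmic region add to it. With a ratio of 3, a modest difference in the dim cytoplasmic signal is enough to give you most of that range.

Each cell returning to within 5% of its own starting value tells you that the baseline is a stable property of that cell. With export in all sixty cells and matching averages across three days, you have shown reversibility.

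For the figure, I'd do the following:

- Plot the individual traces as thin lines with the mean on top, and shade the illumination period. The raw ratios are tight enough to show as they are.
- If you want to emphasise the kinetics, divide each trace by its own value before illumination, and give the raw baseline range in the legend.
- Add a paired plot of the ratio before light, at the end of illumination and after recovery. Overlay the three daily means, and use those as the replicates for any statistics.
- Show one typical cell at those three times, with identical display settings.

Then go ahead and attach your protein. Keep the same pulse settings and analysis, and run a dish of plain mCherry-LEXY alongside as your positive control. Put LEXY at the C terminus, as its caged export signal sits at that end of the domain. The fusion may have a different baseline and slower kinetics because of its size, binding partners or own localisation signals, so allow longer for both export and recovery on the first run. As you find cells, use only the mCherry channel, since blue or unfiltered white light can start export before your first frame.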